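Look at a finished preparation of a female mimallonid moth, and you might decide that her abdominal pouches held almost nothing. But extending the abdomen for examination can expel the loose bristles inside, which probably came from a male. How often this happens is unknown.

Now take cyanobacterial membranes. Biochemists add EDTA to remove part of an enzyme and speed up electron transport. It also strips their light-gathering antennae, so in dim light the benefit looks too small. In both cases, preparing the sample removes something loosely held, and we mistake what's left for what was there.

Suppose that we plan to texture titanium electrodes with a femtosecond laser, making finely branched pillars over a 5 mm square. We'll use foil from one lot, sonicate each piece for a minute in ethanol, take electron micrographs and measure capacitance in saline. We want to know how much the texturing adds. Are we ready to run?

Again, something delicate has to come through a treatment that can reach beyond its purpose. The bath is our EDTA, and the branches are our antennae or bristles. If they break away, we'll give the laser too little credit.

For titanium, that's a suspicion. But on platinum-iridium textured near 10 J/cm², that same minute can knock off pieces as big as 5–10 µm. Capacitance and charge storage fall, yet the surface looks fine. A CO₂-snow jet leaves it about as stable, takes pieces up to 2–4 µm, and saves more performance.

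We can restore antennae, but we can't reattach branches, so run a pilot first. Sonicate three electrodes, spray three and leave three uncleaned. Image identical sites before cleaning, afterward, and after cycling within a range suitable for titanium. Among the stable surfaces, pick the one with the most capacitance.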